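A polymerase screen is meant to find enzymes that make RNA efficiently. It usually borrows the slightly alkaline buffer of the established T7 enzyme. Candidates that work best in weak acid then yield little, and useful ones get thrown away.

Likewise, a shortened cell-surface receptor can support cell fusion when a peptide supplies its missing end. On the timetable used for the complete receptor, this rescue looks small, probably because assembly is slower. Both assays penalize departures from the standard's preferences.

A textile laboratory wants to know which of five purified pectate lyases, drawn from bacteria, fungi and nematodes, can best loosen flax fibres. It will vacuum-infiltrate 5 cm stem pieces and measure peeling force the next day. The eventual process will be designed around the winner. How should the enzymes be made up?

A varied panel again invites one convenient recipe, which would understate its worst-suited members. The lyases stand where the polymerases and receptors did, and the soaking buffer replaces the borrowed conditions. A good fibre-loosening enzyme might be lost.

In leaves, a pectate lyase can macerate at one pH and barely act at another. Flax needs its own check. First profile each enzyme on polygalacturonate from pH 3.8 to 10. Dialyze each into its optimal buffer, omitting phosphate, and apply 0.4 mg/mL with equal calcium. Compare peeling force with stems given that enzyme's dialysate alone. A parallel set in one common buffer should reveal whether the order depends on pH.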